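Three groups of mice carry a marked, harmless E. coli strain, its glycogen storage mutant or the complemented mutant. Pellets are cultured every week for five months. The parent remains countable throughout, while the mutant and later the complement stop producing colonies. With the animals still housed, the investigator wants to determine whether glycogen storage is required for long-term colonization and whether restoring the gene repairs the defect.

Start with a sample of mass m containing C culturable bacteria per gram. Suspend it in volume V, dilute it by a factor D and plate volume v. The expected colony count is N = Cmv/(DV). Hence C = NDV/(vm), and the detection limit is DV/(vm).

For a pellet, C reflects only what was shed on that occasion. Several gut regions contribute in unknown proportions, so one fecal value cannot be solved for their separate populations. A local reservoir or intermittent release could leave N at zero, although these explanations are unproven. Even months of zeros are compatible with internal densities ten to a hundred times the fecal limit.

It follows that C must be measured in each region. Retain all mice to a shared endpoint, take final pellets, and separately weigh and selectively plate homogenized contents of the proximal small intestine, ileum, cecum and colon.

It also follows that rescue must be judged region by region, because a complement that sheds briefly may equal the parent internally. How often this happens is poorly known. Pair each pellet with its segments, and confirm colony identity wherever they disagree.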